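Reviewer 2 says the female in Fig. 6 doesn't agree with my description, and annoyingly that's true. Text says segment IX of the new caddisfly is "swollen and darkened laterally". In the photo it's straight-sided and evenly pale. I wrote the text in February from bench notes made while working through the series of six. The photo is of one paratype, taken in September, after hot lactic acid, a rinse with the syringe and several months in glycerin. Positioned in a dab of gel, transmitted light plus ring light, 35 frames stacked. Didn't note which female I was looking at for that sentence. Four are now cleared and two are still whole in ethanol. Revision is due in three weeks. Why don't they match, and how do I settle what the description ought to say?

Most likely you described an uncleared female, and lactic acid then removed the tissue that made IX look swollen and dark. Transmitted light or viewing angle could also hide both features, or the females may vary.

1. Examine the two whole females in reflected light, and photograph them dorsally, ventrally and laterally. Though it is a long shot, check for lodged material that syringing could flush out. Save any and describe it separately from the anatomy.
2. View the four cleared females identically. If the figured one now matches your text, replace the photo.
3. If only the whole ones match, write "in uncleared specimens swollen and darkened laterally; after clearing straight-sided and pale". For proof, clear one and rephotograph it before and after rinsing.
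4. If similarly prepared females differ, check that they are conspecific and describe the variation. If none matches, delete the phrase.

State the preparation in the caption, and add an uncleared view for the reviewer.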